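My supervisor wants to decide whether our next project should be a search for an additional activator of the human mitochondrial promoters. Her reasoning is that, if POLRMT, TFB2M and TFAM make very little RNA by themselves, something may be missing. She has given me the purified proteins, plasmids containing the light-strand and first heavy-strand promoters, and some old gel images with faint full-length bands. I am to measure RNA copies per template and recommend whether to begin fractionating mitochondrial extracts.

Inefficient priming could send us hunting for a factor that does not exist. To count molecules, I will start transcripts with the +1 to +3 RNA trinucleotide, tagged on its 5′ phosphate. A homopolymer looks slippery, yet this one reaches full length efficiently. The real trouble comes from the dinucleotide, which slides or ends as a stalled trimer, and from the apparently anchored +2 to +4 version, which starts few chains.

That evidence is qualitative and comes from the light strand, although the same trimer serves the heavy-strand promoter. I will check for ladders and correct one-base extension with individual nucleotides, then confirm both run-offs with all four.

I also need about 115 bp upstream and at least 95 bp downstream of the heavy-strand start, or I will understate activation. TFAM gets a separate titration for each promoter.

With primer at its plateau and sampling still linear, primed copies per template equal (run-off counts ÷ lane counts, including free primer) × (primer concentration ÷ template concentration). If the activated light-strand promoter gives around 5–10, it is behaving normally, and its faint old bands are no reason to start fractionating.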